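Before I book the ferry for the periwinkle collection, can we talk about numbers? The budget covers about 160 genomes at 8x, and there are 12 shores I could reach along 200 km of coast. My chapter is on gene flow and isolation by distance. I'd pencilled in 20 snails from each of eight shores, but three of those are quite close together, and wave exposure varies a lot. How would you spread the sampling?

I'd sequence 13 snails from each of the 12 shores, leaving four genomes for repeats. Isolation by distance gains more from extra sites than extra snails, and 13 is ample for genome-wide FST.

1. Keep the three close shores, since they supply your short distances.
2. Sample the same microhabitat and tidal height throughout, and score exposure so you can separate it from distance. If these are Littorina saxatilis, stick to one ecotype.
3. Collect 25 to 30 adults per shore, a metre or more apart, to cover relatives and failed extractions.
4. Mix shores across sequencing batches.

If tides or ferries limit you, ten shores of 16 works well. Keep both ends of the coast, with exposed and sheltered sites interspersed.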